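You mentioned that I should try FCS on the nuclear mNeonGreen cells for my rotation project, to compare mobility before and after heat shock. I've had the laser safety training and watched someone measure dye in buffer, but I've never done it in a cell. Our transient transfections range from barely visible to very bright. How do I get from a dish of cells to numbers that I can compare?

Start with the barely visible cells, because FCS works best at roughly 10 to 100 nM. Plate on #1.5 glass, transfect with about a tenth of your usual DNA, and measure in phenol red-free medium at 37 °C.

Each session, let the system warm up, adjust the water objective's correction collar for maximum counts per molecule, and set the pinhole to one Airy unit. Calibrate the volume with about 20 nM Alexa Fluor 488, using its temperature-corrected diffusion coefficient.

Park the beam in the nucleoplasm, away from nucleoli and edges, with a few microwatts at 488 nm. Record five 10-second traces at each of three spots, discarding those with drift or spikes. Halve the power once; if the diffusion time rises, you were bleaching. Check background in untransfected cells.

Fit one diffusing component plus a blinking term, fixing the volume shape from calibration. Calculate D as the beam waist squared divided by four times the diffusion time. Free mNeonGreen should give roughly 20 to 40 µm²/s, and fusions less. Whether free fluorescent protein also has a small slow pool in nuclei is disputed, so check the residuals in each condition. Add a second component only if it removes a reproducible mismatch, then compare the fast D and slow fraction separately.

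Measure 15 to 20 cells per condition on three separate days, including unheated controls. Try 43 °C for 30 minutes, then measure at a fixed delay back at 37 °C, since temperature itself changes diffusion. Average within each cell and compare the daily means. Book your first session with an experienced user.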